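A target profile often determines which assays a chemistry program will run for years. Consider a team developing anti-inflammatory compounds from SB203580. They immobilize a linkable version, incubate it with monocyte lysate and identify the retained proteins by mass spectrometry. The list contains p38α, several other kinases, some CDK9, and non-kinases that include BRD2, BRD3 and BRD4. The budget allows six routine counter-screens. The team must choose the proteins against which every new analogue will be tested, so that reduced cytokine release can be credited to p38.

Reserve a counter-screen for the BET proteins BRD2, BRD3 and BRD4 until competition settles their status. A kinase-only panel assumes that they arrived as passengers, yet chemically diverse kinase inhibitors capture all three, and their acetyl-lysine pockets can bind ligands with no obvious acetyl-lysine mimic. Because BET inhibition can itself reduce cytokine production, the omission could mislead the program.

1. Consult the ligand's record. Linkable SB203580 and VI16743 enrich the trio, as do bisindolylmaleimide X, CTx0294885 and linkable dasatinib more weakly. This evidence is only enrichment, whereas LY294002 also has support from competition and mutagenesis.

2. Inspect the family. BRD2 and BRD3 lack BRD4's C-terminal motif for recruiting CDK9-cyclin T, so their enrichment favors bromodomain binding despite the recovered CDK9. Had they been detectable but unenriched, with BRD4 accompanying CDK9 and cyclin T, indirect capture would remain a good explanation.

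3. Measure background on ligand-free beads. A kinase-inactive analogue may still bind bromodomains.

4. Record each as "putative direct binder, probably through its bromodomains; indirect capture not excluded."

5. Run separate dose series of free ligand, a BET inhibitor, and either MgATP or a selective CDK9 inhibitor. Free ligand establishes only specificity, since partners leave with their targets. Loss with the BET inhibitor and retention when CDK9 is displaced support direct binding. Tracking CDK9 under kinase-selective competition supports indirect capture.

6. Correct for depletion by repeating the pulldown on the vehicle control's flow-through. For each protein, use the free-ligand EC50 to calculate apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

7. Confirm the site with BRD4 Y97A for the first bromodomain and Y390A for the second. On beads that bind both domains, a competitor selective for one can look far weaker than it is.

Keep the BET counter-screen if binding is direct and the affinity is relevant to the concentrations used in cells.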